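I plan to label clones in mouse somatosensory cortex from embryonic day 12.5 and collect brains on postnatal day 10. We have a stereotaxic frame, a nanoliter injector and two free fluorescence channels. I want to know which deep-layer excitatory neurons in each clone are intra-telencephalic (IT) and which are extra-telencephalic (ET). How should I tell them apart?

Any two-way split tempts you to mark one group and infer the other. That requires complete coverage, because every escaper gets the wrong identity. Some Cre drivers illustrate the danger: many interneurons marked as knockouts retain the targeted receptor's currents, for unknown reasons.

Here the escapers are the oldest neurons. Small internal capsule or peduncle injections mainly label cells born on day 13.5 and miss the non-callosal day 12.5 cohort. Calling the remainder IT could make your clones seem to produce IT neurons first.

Identify IT cells positively, using callosal axons that many later lose. On postnatal day 5, saturate the corpus callosum opposite your clones with 0.5% fluorescent cholera toxin B. Start 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, delivering 460 nl per site over depths of 1.05–1.35 mm. On day 10, score traced cells as IT and negatives as presumptive ET, since deep-layer filling may be incomplete. In some pups, add a second color subcortically and report cells lacking both labels separately.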